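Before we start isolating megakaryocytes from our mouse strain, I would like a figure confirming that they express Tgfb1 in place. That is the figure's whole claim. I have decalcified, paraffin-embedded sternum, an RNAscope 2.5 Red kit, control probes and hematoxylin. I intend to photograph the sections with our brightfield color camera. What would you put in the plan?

Your brightfield camera will do the job. It becomes misleading in this preparation when someone asks which marrow cells lack Tgfb1, because weaker signal in the smaller cells is hard to see without viewing the red product in fluorescence. Your claim concerns only megakaryocytes, whose strong signal is plainly visible in transmitted light.

Stain neighboring sections for Tgfb1, the dapB negative probe and a positive-control probe in one run, and counterstain them alike. Check that the positive control shows preserved RNA and that dapB is acceptably clean. Find megakaryocytes by their large size and lobed nuclei, then photograph several fields from each mouse, using the same illumination and camera settings for Tgfb1 and dapB. Show the two side by side.

Word the legend to say that megakaryocytes express Tgfb1, without suggesting that the surrounding cells are negative. Clear red signal in megakaryocytes above the dapB background is the confirmation you need, so go ahead in brightfield.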